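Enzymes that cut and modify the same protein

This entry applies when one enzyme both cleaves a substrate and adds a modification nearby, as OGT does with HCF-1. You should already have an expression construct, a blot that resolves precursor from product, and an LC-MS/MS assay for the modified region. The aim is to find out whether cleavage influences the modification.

1. Block cleavage by mutating the site's docking residues. Even a conservative change at the cut itself can suppress modification, probably by retaining the enzyme on an uncleavable site. For HCF-1, substitute alanine for repeat threonines 17, 19, 21 and 22.

2. Delete the site in a second construct for independent confirmation. Use cleavage-site substitutions only to examine trapping.

3. Verify loss of cleavage and measure binding with cofactor, whose absence can conceal tighter binding. Trapping is inferred from limited HCF-1 work, so other systems need testing.

4. Check that the modified region binds enzyme alone. Otherwise, disrupting docking may remove both activities.

5. Confirm peptide coverage. Any added lysines must appear in all constructs and leave both reactions unchanged, so that samples stay comparable.

6. Divide each peptide form's signal by the sum of modified and unmodified forms. Keep wild-type precursor and product separate, because pooling hides differences.

7. Compare replicates. A decrease restricted to cleavage-site substitutions indicates an artifact, whereas one shared by docking mutant and deletion may reflect cleavage or recruitment.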